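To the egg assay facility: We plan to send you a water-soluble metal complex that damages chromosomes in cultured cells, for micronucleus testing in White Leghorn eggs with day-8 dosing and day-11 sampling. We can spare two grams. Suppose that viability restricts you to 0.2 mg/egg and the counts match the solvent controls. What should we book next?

Reply: In that event, the experiment would have stopped where the embryos gave out, which need not be where the compound starts to affect chromosomes. Any assay that depends on survivors is blind to effects that only appear above the lethal dose. Normal counts at 0.2 mg/egg could then lead you to dismiss a real finding in your cultures.

Book a single application on day 9. We don't accept a day-8 negative when strong toxicity sets in below 1 mg/egg. Potassium dichromate, for instance, is often missed on day 8 but detected on day 9, when about twice the dose is tolerated, and for benzo[a]pyrene the gain is about tenfold. Nobody has established why, and there are too few examples to promise a gain for your complex. Spreading treatment over days 8, 9 and 10 can get more compound in, but has no demonstrated advantage in finding genotoxins.

We would first run a new range-finder reaching beyond 2 mg/egg, since reusing the old doses would waste any extra tolerance. At least three doses would follow, up to the highest that leaves 40% viable, with solvent and positive controls. Allow up to 18 eggs for toxic doses, so that we have six to score on day 11.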